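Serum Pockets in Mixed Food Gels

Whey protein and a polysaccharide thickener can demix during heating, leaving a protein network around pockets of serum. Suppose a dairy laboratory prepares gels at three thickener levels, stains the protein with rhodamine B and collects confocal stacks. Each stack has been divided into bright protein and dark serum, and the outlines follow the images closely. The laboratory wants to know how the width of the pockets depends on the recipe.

Before measuring, look inside the pockets of every recipe. As a mixture coarsens, droplets of protein can become stranded in the serum. A distance transform measures to the nearest protein voxel, so it treats each droplet as a wall. A central droplet of diameter d reduces the largest sphere fitting a round pocket of diameter D to (D − d)/2, about half even for a speck. Local thickness also reads low. If only one recipe traps droplets, it appears falsely fine. Better thresholds cannot help, because the droplets really are protein.

Label the connected protein components in three dimensions, since true strands resemble islands in single slices. In a copy of the mask, reassign components wholly surrounded by serum to the serum phase, judging those at the stack edge by eye. Calculate diameters from both masks for all recipes, and retain the original for phase fractions.

This correction rests on geometry and has little experimental backing. Check it against manual wall-to-wall widths in gels with and without droplets. Where droplets cannot be distinguished from walls, report manual values, identified as such.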